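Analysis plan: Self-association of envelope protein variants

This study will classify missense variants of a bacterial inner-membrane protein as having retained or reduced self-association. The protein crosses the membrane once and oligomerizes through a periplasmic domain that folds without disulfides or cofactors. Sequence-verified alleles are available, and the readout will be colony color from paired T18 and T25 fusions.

Conventionally, variants would be scored as full-length fusions. Because these can give uniformly strong signals that mask defects, they will serve only as comparators. Classification will rest on the complete periplasmic domain, retained in the cytoplasm by deleting the tail and anchor and adding no signal peptide. Both partners will be N-terminally tagged and mutated. If wild type is strongly positive over empty vectors, variants with diminished color and normal protein levels will be scored as reduced, irrespective of full-length results. As generality is uncertain, cellular crosslinking of intact protein will check both classes.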